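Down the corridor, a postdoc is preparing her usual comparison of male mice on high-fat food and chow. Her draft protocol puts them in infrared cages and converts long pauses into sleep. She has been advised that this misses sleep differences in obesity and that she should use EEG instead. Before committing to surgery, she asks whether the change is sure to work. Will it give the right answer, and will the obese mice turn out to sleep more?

EEG with EMG will measure their sleep correctly. It is the reference method, and it distinguishes an animal that is asleep from one that is awake and motionless.

Her draft needs that change. In diet-induced obese males, counting pauses of at least 40 seconds fails to recover the one to two hours of additional daily sleep established by EEG. The failure occurs even when the same cages clearly register less activity, and it persists at 20, 30 and 50 seconds. A negative result from her usual analysis would leave her question unanswered.

A correct measurement does not guarantee an excess in her particular cages, because the cause of the mismatch is unresolved. Broader mice may interrupt beams with smaller movements, or diet may act separately on sleep and activity. Since the EEG benchmark comes from other animals, it is also possible that sparse beam cages change sleep and leave no excess to find. EEG gives the right answer under each explanation.

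I would revise the protocol as follows.

1. Give the high-fat mice and chow controls the same housing and recording arrangements.
2. Follow body weights to confirm normal gain. Tethered mice in sparse beam cages gain poorly on high-fat food, going by bench experience rather than a direct comparison.
3. Allow one week of adaptation to single housing, followed by three days of beam recording in 10-second bins.
4. Report those data as locomotion in two-hour blocks, by light and dark phase, and over the full day. The obese mice should show their reduction in the dark.
5. Record EEG/EMG in both groups and calculate daily sleep for each mouse.

She should go ahead with the implants, delete the pause-to-sleep conversion, and report the group difference that EEG/EMG gives as her sleep result.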